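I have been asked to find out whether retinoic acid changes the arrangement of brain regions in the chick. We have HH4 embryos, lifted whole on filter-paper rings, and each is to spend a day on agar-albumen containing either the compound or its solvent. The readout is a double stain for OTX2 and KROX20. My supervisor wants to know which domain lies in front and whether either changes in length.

The main thing is to compare treated embryos with stage-matched solvent controls, measuring both along their own head-to-tail axis. Before settling on that, I should ask whether marker position could mislead me.

It can when the node and streak have been cut out. That operation leaves a slot through the neural plate. If the slot stays open under loose confinement, the halves fold independently, collide and protrude backwards, so OTX2 can end up behind KROX20 through movement alone. For those explants I would push the edges together and burn a close barrier into the membrane all the way round.

Our embryos are lifted whole. The neural plate is continuous, and there is no slot for it to protrude into. I have no edges to join and no reason to burn the membrane, so ordinary filter-paper culture will do.

My plan is as follows.

1. I will confirm each embryo's stage and set aside any damaged during lifting, before assigning treatments.
2. I will allocate embryos randomly to compound or solvent, with equal solvent concentrations, and protect the retinoic acid from light.
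3. I will photograph them ventral side up, then incubate both groups together in a humid box at 38°C for about 24 hours.
4. I will record somite numbers before fixing, because a delayed embryo could lack KROX20 simply through being young.
5. I will stain both groups in the same batch for OTX2 and KROX20.
6. With the labels hidden, I will score presence, order and domain length, then compare groups using the embryo as the unit. I will repeat this with separate batches of eggs.

Controls should show OTX2 ahead of KROX20. If treated embryos differ consistently at a comparable stage, I will report that as an effect of the treatment.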